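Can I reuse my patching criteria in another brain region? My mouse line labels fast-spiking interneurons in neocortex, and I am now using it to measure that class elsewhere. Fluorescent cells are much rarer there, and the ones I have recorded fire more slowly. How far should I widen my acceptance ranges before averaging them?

You could end up reporting that fast-spiking cells are slower there when you actually recorded another type. Rare labeling can signal that switch. In piriform cortex, G42 cells adapt and reach only about 70 Hz, although neighboring parvalbumin cells remain fast-spiking.

Before averaging, check slice health by patching labeled neocortical neurons. Then compare resistance, spike width and adaptation against PV-Cre cells in your new region, and stain for parvalbumin. If your cells form their own group, describe them separately and study the class with PV-Cre.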